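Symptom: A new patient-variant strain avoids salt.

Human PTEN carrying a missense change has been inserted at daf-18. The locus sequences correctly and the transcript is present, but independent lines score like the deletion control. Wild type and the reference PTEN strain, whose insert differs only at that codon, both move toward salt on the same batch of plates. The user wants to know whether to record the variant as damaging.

Treat this as loss of function in the assay, and complete the routine confirmation.

Construct design becomes the suspect when the unmutated human sequence also fails, or has never been tested. In particular, a cDNA between the worm gene's own promoter and 3′ UTR can be transcribed and still mimic a deletion, even when its protein is capable of substituting. Here the reference sequence rescues from an otherwise identical insert. The design therefore supplies enough functional PTEN, and the changed codon explains the difference. You do not need a new construct or an overexpression array.

1. Keep the existing strains, and grow the variant lines, reference strain, null and wild type to adulthood under matching conditions. Include inactive PTEN-G129E in the same layout as the standard check that rescue requires activity.

2. Prepare the assay plates the evening before, using a 50 mM NaCl plug to create the gradient.

3. Run all genotypes on one day, with 100–200 adults on each plate for 40 minutes. Check that the animals move well enough to leave the origin.

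4. Record the number in the salt zone as A and the number in the control zone as B. The index is (A−B)/(A+B). Your sample size is the number of plates.

5. Confirm that the reference and null are separated by much more than the spread among plates. The reference does not have to reach wild type, and G129E should lie near the null.

6. Estimate the variant's difference from the reference strain, with a confidence interval. If the independent lines again fall clearly below the reference and near the null, record a severe loss of function for salt chemotaxis.

This result does not distinguish an unstable protein from a stable but inactive one. Report it as functional evidence to be weighed alongside the clinical information.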